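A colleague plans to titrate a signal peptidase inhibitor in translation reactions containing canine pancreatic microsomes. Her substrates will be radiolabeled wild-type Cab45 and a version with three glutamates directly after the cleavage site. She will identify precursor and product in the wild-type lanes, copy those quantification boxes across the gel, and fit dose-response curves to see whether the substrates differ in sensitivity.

The step to change is copying the boxes, because the two products may have different masses. With semi-permeabilized human cells as the membrane source, this Cab45 mutant is cleaved but its intact sequon goes unused, so it runs below the wild-type product. If that also happens in canine microsomes, her box would miss cleaved mutant and distort the curve. Reports from different groups conflict, so she should find out with her own membranes.

Before titrating, she should treat inhibitor-free reactions with proteinase K to identify membrane-enclosed chains, keeping an untreated sample. After inactivating the protease, she should run each substrate with and without PNGase F on a long gel. Wild type must move down. A mutant that moves equally has its glycan, whereas one already level with digested wild type is cleaved and lacks it. Asn-to-Gln versions of both, plus one of a cleavage-blocked protein, can help assign doubtful bands.

I recommend keeping her present substrates if the shifts match, and otherwise titrating against the two Asn-to-Gln versions.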